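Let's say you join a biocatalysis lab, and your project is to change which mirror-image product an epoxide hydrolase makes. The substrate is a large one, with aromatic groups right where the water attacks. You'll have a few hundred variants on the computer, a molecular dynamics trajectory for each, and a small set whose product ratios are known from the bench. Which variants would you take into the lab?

Nearly everyone starts by counting the snapshots where water looks ready to strike one carbon or the other. We call those near-attack conformations, and the bigger pile is supposed to tell you the product.

Now, for limonene epoxide hydrolase with cis-stilbene oxide, you might as well toss a coin. About half the answers are wrong, so variants with the very reversal you want go in the bin. Run longer, or start from more structures, and you're no better off. We don't know whether that holds for other enzymes, other big substrates, or force fields other than Yamber3. But your aromatic groups should put you on alert.

Here is the part to write down. Take variants already measured on your substrate, some of each preference, and put them through your protocol before anything else. Does it find both kinds? Does it beat a lazy classmate who always shouts the commoner answer? If nine in ten variants go one way, that classmate scores ninety percent and never finds you a reversal.

Suppose your protocol flunks. You can measure, or, for the few variants you can afford, you can compute the transition states with density functional theory. Carve out the substrate, the water, the catalytic residues and the pocket walls. In the stilbene oxide case, 319–354 atoms does the job. Choose protonation states, cap the bonds you cut, and pin the boundary atoms. Optimize each rival transition state with B3LYP-D3(BJ)/6-31G(d,p). Stay at that level for zero-point energies and SMD solvation, dielectric constant 4, and add both to 6-311+G(2d,2p) single points. The lower one gives your product.

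That works in the stilbene oxide case, but the record is short and includes only very selective enzymes, so give it the same exam. And ask it only which way. The gap is out by something like 5 kJ/mol, sometimes worse, so your champion could rank last, and a weakly selective variant could point backwards.

So let counts eliminate variants only after they pass, and whatever you shortlist, measure its enantiomeric excess.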